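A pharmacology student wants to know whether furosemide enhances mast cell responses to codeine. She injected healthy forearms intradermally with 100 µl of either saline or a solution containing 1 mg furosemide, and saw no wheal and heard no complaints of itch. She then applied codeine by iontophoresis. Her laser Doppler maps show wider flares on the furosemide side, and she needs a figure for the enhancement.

Let S be the saline flare, D the drug's addition, C the codeine response and I the enhancement. Even without symptoms, S is about 3 cm², and D adds another 3–4 cm².

Her control arm measures S + C, and her treated arm measures S + D + C + I. Subtraction leaves D + I, which can be positive with no enhancement.

She must therefore image both injections without codeine at matching delays and subtract their difference, D. This isolates I only approximately, since overlapping areas may not sum. Other laboratories report mixed results, so she should verify D herself.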